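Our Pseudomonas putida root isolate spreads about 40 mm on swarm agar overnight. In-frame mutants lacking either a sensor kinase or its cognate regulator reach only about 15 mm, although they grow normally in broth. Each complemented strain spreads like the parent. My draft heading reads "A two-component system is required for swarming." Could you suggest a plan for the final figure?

That heading depends on a strain you have not made yet: the double deletion. It might swarm normally, because the unpaired protein in each current mutant could be what hinders movement. Complementation restores pairing along with function, so it cannot separate these explanations.

Delete both genes without a marker, and plate that strain with the parent and singles on one agar batch. Keep the heading if it swarms poorly and both genes together rescue it. If its confidence interval excludes a meaningful reduction in diameter, report the system as dispensable on this agar.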